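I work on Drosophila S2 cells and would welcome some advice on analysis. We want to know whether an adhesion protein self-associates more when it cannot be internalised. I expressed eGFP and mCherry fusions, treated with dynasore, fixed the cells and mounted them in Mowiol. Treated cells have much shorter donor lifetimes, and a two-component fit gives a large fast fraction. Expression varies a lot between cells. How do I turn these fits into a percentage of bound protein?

Hold off on that conversion, because the fast component may be dynasore. The compound is broadly fluorescent and can stay in a specimen despite fixative, detergent, borohydride and rinses. It can bring a 2 ns eGFP reading down to roughly 0.7 ns, and a fit can mistake its decay for bound donors. Normalising to treated donor-only cells is unreliable too, particularly with your uneven expression, since dim cells receive proportionally more drug light.

Here is what I would do.

1. Reopen your images with masks and background subtraction off. Diffuse green and red signal in the Mowiol is a warning.
2. Take coverslips with no cells, untransfected cells and eGFP-only cells through the whole protocol, with dynasore or solvent. Match the acquisition settings and time since mounting. The evidence comes from limited fixed-cell work, and these slides will show whether it applies to yours.
3. Find the counts that dynasore adds to untransfected cells and divide by total counts in expressing cells. Call this f, and predict the mean lifetime as (1 − f)τcell + fτdrug, taking τdrug from the blanks. Just 15% of photons at 0.7 ns imitates about 10% FRET.
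4. If the bias is well below your expected change, proceed without correction. Otherwise, repeat using RNAi against shibire, the fly dynamin. Longer washes or a fitted background decay count as solutions only if treated eGFP-only cells return to their solvent lifetime. Slides dominated by drug light cannot yield a FRET value.
5. In the repeat, place donor-only samples in every row. Use E = 1 − τDA/τD, with that row's donor-plus-acceptor and donor-only lifetimes.
6. If possible, measure acceptor anisotropy with polarised donor excitation: r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp). G balances detection of the parallel and perpendicular intensities. Transfer lowers r, while immobilised dye can push it towards 0.4. Do not convert r to efficiency.
7. Check that internalisation of your protein has actually stopped.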